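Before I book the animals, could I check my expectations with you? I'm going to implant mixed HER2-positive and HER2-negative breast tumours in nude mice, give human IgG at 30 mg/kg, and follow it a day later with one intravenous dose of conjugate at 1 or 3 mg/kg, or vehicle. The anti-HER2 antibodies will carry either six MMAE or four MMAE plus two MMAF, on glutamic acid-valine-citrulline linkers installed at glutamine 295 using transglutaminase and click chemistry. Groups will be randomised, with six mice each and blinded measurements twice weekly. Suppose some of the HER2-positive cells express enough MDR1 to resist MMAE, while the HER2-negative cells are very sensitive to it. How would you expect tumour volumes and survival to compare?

First, will the payload reach the tumour? Mouse plasma carboxylesterase Ces1c cuts ordinary valine-citrulline linkers, but your added glutamic acid largely blocks that while preserving lysosomal cleavage. Both conjugates also share the linker and attachment site, so premature release shouldn't distort the comparison. The IgG pretreatment is common to all groups too.

Once inside HER2-positive cells, both conjugates release MMAE, which can cross membranes and kill HER2-negative neighbours. Those neighbours are very sensitive, so four MMAE per antibody should be enough, with little gained from six.

The difference lies in the MDR1-expressing cells. They pump out MMAE, so the six-MMAE conjugate will tend to leave them behind to repopulate the tumour. MMAF is charged, is retained well after release and is much less affected by MDR1. Since the resistant cells carry HER2, the dual conjugate delivers it directly to them.

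I'd therefore expect vehicle tumours to grow steadily and reach the endpoint first. Six-MMAE should give initial shrinkage or delay, followed by regrowth enriched for resistant cells. The dual conjugate should give deeper, longer responses, possibly including complete regressions at 3 mg/kg, with regrowth more likely at 1 mg/kg. Six mice per group should reveal a large difference, although the dose giving the clearest separation depends on the resistant fraction. At matched doses, tumour control and survival should be best with MMAE plus MMAF, intermediate with MMAE alone and worst with vehicle.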